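A quick look at certain bacterial kinase mutants suggests that phosphorylation boosts polysaccharide production. It actually restrains it. Replacing the kinase's tail tyrosines prevents phosphate attachment, but probably also breaks a contact between subunits, imitating the very modification being prevented.

Modellers meet something similar when they shuffle a trained neural network's connections. Performance can collapse, apparently proving that learned wiring is vital, although shuffling probably also destabilises firing. Both controls seem to remove more than advertised.

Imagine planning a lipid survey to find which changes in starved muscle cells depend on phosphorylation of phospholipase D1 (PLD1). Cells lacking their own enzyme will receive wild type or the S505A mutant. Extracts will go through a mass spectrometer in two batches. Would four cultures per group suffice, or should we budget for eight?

Before counting cultures, consider what separates the groups. If one change removes two functions, replication only measures their combined loss more precisely. The substitution is our shuffle, and catalysis, like stable firing, was supposed to survive. Should it fail, lipids that simply require the enzyme would be listed as requiring its phosphorylation.

That is the danger with S505A, which reportedly lacks even resting activity. The evidence is modest and the cause unknown. Switch to glutamine, S505Q, which preserves that activity, and verify this against equally expressed wild type, subtracting empty-vector background. An untested site calls for trying both residues. Then set the culture number from the variation in a pilot with the functioning mutant.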